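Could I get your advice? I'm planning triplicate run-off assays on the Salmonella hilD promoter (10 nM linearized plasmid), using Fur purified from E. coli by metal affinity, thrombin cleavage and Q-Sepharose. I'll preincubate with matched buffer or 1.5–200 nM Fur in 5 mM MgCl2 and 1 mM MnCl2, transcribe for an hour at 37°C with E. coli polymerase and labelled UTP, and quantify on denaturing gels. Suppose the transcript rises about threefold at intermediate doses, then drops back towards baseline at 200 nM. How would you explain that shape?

I first ask what the 200 nM reaction contains that the buffer control lacks. Salt, glycerol and metals are matched, and 200 nM protein cannot appreciably deplete 1 mM manganese, so those effects should cancel. Anything that co-purified with Fur rises with dose, however, and would not cancel.

Could that be a ribonuclease or another inhibitor? To hide a sustained threefold activation, it would have to remove about two thirds of the full-length product at the top dose while largely sparing the intermediate ones. An hour at 37°C gives a trace nuclease time to act, but affinity purification followed by ion exchange, with only nanomolar protein added, makes that much activity fairly unlikely. Degradation on that scale would also usually leave a smear or shorter bands on your gels.

Then I consider Fur itself. At 200 nM there are roughly 10 to 20 dimers per template, depending on how you express the concentration, and manganese keeps them competent to bind. That is well beyond what one strong site needs. Fur can occupy weaker AT-rich sites and spread along DNA from its initial site, and the hilD region is AT-rich. A few extra dimers near the core promoter could obstruct polymerase and offset the activation.

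I would therefore explain the shape as direct activation when Fur fills its high-affinity site, followed by interference as additional Fur binds across the promoter. The shape alone does not prove that second step, or show that it happens in cells. To confirm it, I would run a Fur-independent promoter through the same titration and incubate finished transcript with 200 nM Fur for an hour. I expect both to be largely unaffected, and a footprint to widen at the doses where transcription falls.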